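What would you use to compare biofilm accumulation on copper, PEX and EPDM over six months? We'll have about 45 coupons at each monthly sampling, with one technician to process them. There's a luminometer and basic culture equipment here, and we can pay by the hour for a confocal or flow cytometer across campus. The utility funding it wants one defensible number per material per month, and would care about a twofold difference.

I'd use ATP, reported as pg per cm². It is an established measure of active biomass on drinking water materials, and one technician can process 45 coupons in a day or two.

Rinse each coupon gently, brush a known area into 10 mL of sterile, chlorine-free water, and sonicate in a bath for about two minutes. Assay promptly in duplicate against ATP standards, with unexposed coupons as blanks. Beforehand, try repeated removal rounds on spare colonised coupons to see how many you need, particularly for EPDM. Copper can inhibit luciferase, so spike each material's suspension with ATP and dilute if recovery is poor.

Report the geometric mean with a 95% confidence interval. Fifteen coupons per material should resolve a twofold difference if their standard deviation is around 0.25 log10 or less. Randomise positions and processing order, and spread coupons across at least three independent lines per material if possible, treating lines as the replicates.

Flow cytometry is the better choice if the utility wants total cell numbers, or copper interference proves stubborn, though clumps and corrosion particles complicate counting. I'd use it on a few suspensions at months one, three and six as a cross-check. R2A plates, incubated for seven days at about 22 °C, are a cheaper check but undercount copper-stressed cells.

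Pay for confocal time only if biofilm structure matters. Even in thin, patchy biofilms, clusters may stain only on the outside, so biovolume could miss a twofold difference. If you do image, check vertical sections for hollow clusters and compare with ATP from another piece of the same coupon.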